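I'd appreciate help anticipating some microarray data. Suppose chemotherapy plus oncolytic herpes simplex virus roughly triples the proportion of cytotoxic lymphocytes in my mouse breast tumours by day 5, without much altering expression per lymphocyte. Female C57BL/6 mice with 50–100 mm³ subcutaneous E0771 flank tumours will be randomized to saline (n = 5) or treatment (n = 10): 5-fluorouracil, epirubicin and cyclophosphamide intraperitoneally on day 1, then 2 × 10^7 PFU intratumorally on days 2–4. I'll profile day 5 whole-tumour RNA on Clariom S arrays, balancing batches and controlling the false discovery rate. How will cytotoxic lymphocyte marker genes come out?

If the arrays passed every quality check yet missed the lymphocyte increase, the likeliest hidden step would be the conversion of cell proportions into whole-tumour signal. Lymphocytes contain less RNA than tumour cells, and scarce transcripts can sit near array background. However, their small RNA contribution applies to both arms, so tripling a minority population still roughly triples its share. Background would have to dominate most markers to hide that. E0771 tumours generally contain a measurable lymphocyte infiltrate, making compression of weak probes much more likely than loss of the whole signature.

A second possibility is that the flank site produces a response that a mammary tumour would not, which saline controls could not reveal. Site can influence vascularity and immune infiltration, but both arms share it, and the supposed tripling already refers to these flank tumours. It limits extrapolation to the breast without making the measured difference an artefact.

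Finally, treatment-induced necrosis could degrade RNA or change the RNA contribution of other cells. Cancelling the result would require roughly a threefold selective loss of lymphocyte signal. That is unlikely with acceptable RNA integrity, and loss of tumour-cell RNA would tend to increase the lymphocyte share.

Cytotoxic lymphocyte markers should therefore rise together in treated tumours. Cd8a, Cd8b1, Nkg7, Gzmb, Gzma and Prf1 are the natural candidates, with the balance depending on whether T cells or NK cells account for the increase. The underlying change is about threefold, or 1.6 log2 units, and measured changes will probably be roughly two- to threefold, with less for probes near background. With ten treated and five control tumours, well-detected markers have a good chance of passing the false discovery threshold, although some weak ones may miss it. The increase will reflect more lymphocytes in the tissue and will not by itself show greater activation per cell.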